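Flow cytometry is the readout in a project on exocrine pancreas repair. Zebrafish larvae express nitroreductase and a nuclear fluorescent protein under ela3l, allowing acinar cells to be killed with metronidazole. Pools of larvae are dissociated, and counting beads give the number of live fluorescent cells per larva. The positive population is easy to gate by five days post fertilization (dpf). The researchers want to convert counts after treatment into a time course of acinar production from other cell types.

Start with the cells present at washout. Let M be the number that expressed enough enzyme to be vulnerable, and k the fraction of those killed. Let U be the immature acinar cells that will express it only afterward. The remnant is:

S = (1 − k)M + U.

If it expands by a factor G(t), and progenitors contribute P(t) cells, the later count is:

N(t) = S × G(t) + P(t).

The cytometer sees the same fluorescence from both sources. Thus N approximates P only if S is close to zero. A stronger dose raises k but leaves U untouched, and a bright gate says nothing about cells outside it.

U should be largest when development is producing new cells fastest. Acinar tissue proliferates rapidly until about 7 dpf, so the most useful change is to start after that. The procedure follows from this.

1. Give untreated larvae 48-hour EdU pulses at successive ages, and locate the fall in acinar labeling under your rearing conditions.

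2. Pilot ablations on either side of the fall. Establish the metronidazole exposure separately, since durations do not transfer between ablation systems.

3. Collect pools 0, 2, 4, 6 and 8 days after washout, each following 48 hours of EdU. Calculate F(t) as treated cells per larva divided by age-matched control cells per larva.

4. Assess completeness at days 2–4. Earlier counts may include dying cells, while later ones include enough regrowth to hide a remnant. Verify loss by imaging nuclei and by ela3l and trypsin qPCR.

5. Look for fluorescent, EdU-positive cells through day 4. They should be nearly absent, with recovery coming after a lag. If they are common, move the start later.

Even then, expect a handful of ptf1a-positive, ela3l-negative cells in the pancreatic head, visible by carboxypeptidase A staining. They are the likely source of P. Both that assignment and the explanation for U remain inferences that need permanent lineage tracing.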